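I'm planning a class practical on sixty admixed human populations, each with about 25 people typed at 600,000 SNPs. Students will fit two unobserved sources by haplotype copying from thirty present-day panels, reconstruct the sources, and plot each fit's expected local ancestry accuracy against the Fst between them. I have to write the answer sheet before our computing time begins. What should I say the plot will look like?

Your horizontal axis describes how far apart two things are, but the method sees those things only through stand-ins. In any such arrangement, a difference is useful to the extent that the stand-ins register it. If each resembles both targets equally, even a wide gap can be hard to detect.

Here the stand-ins are the thirty panels, which will suit some of your populations far better than others. That probably masks the benefit of divergence. An answer sheet promising a rising line would send students hunting for bugs in correct code.

Tell them to expect a cloud with little or no trend. Across real populations, source Fst can say almost nothing about expected accuracy, although the evidence is limited to one method and dataset.

Then add a second plot, using the panel contrast Rst. Have them drop fits with almost nothing assigned to the minor source, and estimate Fst from each source to every panel. For each panel, they should square the difference between its two values and divide by their mean. The average over panels is Rst. This plot should rise, though loosely, with perhaps a tenth of the variance explained. For the last exercise, have them take the fits with the lowest Rst, which may be overconfident, and see whether the same panel is closest to both sources.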